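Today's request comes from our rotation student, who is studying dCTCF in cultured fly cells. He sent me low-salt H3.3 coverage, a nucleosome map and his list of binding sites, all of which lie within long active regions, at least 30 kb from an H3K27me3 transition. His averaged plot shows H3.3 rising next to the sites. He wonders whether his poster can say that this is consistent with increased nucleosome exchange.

The distance of 30 kb or more from any transition is what matters to me. I would hesitate over dCTCF sitting at H3K27me3 boundaries, because there an H3.3 peak coincides with locally reduced turnover in metabolic labeling data. Away from boundaries, dCTCF sites do not show that reversal, and his list contains only those. The normal genome-wide reading therefore applies. I will make my routine comparison of peak and flanks against the nucleosome map. If the enrichment holds, he can keep his sentence, worded as an inference from H3.3 about the group average.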